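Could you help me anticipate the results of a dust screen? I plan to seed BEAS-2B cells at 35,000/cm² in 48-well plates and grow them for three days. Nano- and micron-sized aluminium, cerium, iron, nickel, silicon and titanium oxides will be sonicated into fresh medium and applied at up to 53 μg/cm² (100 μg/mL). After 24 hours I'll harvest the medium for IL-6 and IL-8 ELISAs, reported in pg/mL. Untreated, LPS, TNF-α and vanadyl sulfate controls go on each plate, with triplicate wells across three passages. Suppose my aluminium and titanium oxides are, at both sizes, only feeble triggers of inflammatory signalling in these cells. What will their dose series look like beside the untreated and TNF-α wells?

Let's put ourselves in the place of a cell on day three, attached in a fairly crowded layer. The old medium disappears, taking its accumulated cytokines, and fresh medium arrives. That disturbance may prompt a little secretion, but our untreated neighbours experience it too. Over minutes to hours, large particles and agglomerates land on us, with finer material arriving later. We engulf some and, by our assumption, barely raise the alarm. In the TNF-α wells, NF-κB activates within minutes and cytokines accumulate for hours.

Could we be quiet because we are dying? To hide even a threefold response, about two thirds of us would have to stop secreting early in the exposure. Late death would leave the cytokine already released in the medium. The top dose is a substantial coating, but aluminium and titanium oxides are poorly soluble and have low acute toxicity in a dark incubator. We might suffer modest losses, but early wholesale death is unlikely. Nickel oxide would deserve more suspicion, and a cell count at harvest would show any large loss.

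Next, what happens to the cytokine we release? Some may stick to the oxide, especially at the highest nanoparticle dose in low-protein medium. That could flatten a small rise or pull a reading somewhat below baseline. Since our response is feeble to begin with, it would hardly change the comparison with TNF-α. Incubating known cytokine amounts with particles in cell-free medium would be worthwhile before interpreting a dip or ranking the two sizes.

So we draw four nearly flat dose series close to the untreated level, perhaps with a small rise or sag at the top dose. The TNF-α wells should stand well above them, roughly severalfold or more, particularly for IL-8. That picture would correctly reflect weak stimulation of cells that are still largely alive.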